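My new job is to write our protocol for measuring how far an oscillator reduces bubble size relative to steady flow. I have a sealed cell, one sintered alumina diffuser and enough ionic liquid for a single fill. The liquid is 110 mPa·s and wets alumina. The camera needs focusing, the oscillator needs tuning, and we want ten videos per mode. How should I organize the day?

One object has to provide both my untreated and treated measurements. If treating it has a lasting effect, the untreated state is available only at the beginning, and even a setup step could use it up.

Oscillation does have that effect in thick, wetting liquids, probably by pulling liquid into the pores. Steady bubbles stay about 25–45% smaller for half an hour, maybe until the diffuser is dried. Tuning through the cell, or alternating modes, would make the oscillator look weaker than it is.

All ten steady videos must therefore precede any pulsing of the diffuser. I'll start clean and dry, focus under steady flow and tune with the cell isolated. When size is stable, I'll spread those videos over an hour to gauge drift. Then I'll switch, match mean outlet flow, wait for stability and film the other ten over another hour, reporting everything as repeated measurements of one run.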